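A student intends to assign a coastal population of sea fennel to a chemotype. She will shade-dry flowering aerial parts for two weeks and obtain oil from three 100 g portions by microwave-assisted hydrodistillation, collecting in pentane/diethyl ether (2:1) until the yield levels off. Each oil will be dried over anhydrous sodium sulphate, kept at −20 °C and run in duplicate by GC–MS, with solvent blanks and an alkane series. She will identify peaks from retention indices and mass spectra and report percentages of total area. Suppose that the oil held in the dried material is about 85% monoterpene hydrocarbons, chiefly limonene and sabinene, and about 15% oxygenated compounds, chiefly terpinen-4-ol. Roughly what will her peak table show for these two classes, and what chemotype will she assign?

My first question is whether the oil in the vial will resemble the oil in the dried plant. Microwaves couple more strongly to polar molecules, so I could imagine terpinen-4-ol being favoured over the hydrocarbons. But water absorbs nearly all the energy here, and the oil still leaves by co-distilling with steam. Differences in release can change which compounds arrive first, but she collects until the yield levels off, which largely evens that out. To overturn an 85:15 ratio, she would have to lose over four fifths of the hydrocarbons while recovering all the oxygenated compounds. That is implausible with a working condenser and a solvent trap, and I would expect a shift of a few percentage points at most.

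I also wonder about sabinene, which can hydrate to terpinen-4-ol and rearrange to terpinenes in hot, mildly acidic water. Some conversion is likely, but microwave runs are fairly short, limonene is much more stable, and the terpinenes still count as hydrocarbons. Even converting a tenth of a sabinene share of, say, 30% would move only about three points between classes. Some terpinen-4-ol will also stay dissolved in the water, which pushes the other way.

Finally, I know that GC–MS area percentages are not exact mass percentages, because compounds differ in response. Among these similar ten-carbon molecules, though, the differences are modest and nowhere near enough to erase an almost sixfold excess.

So I expect her table to reflect the dried material well, with roughly 80–88% monoterpene hydrocarbons, led by limonene and sabinene, and roughly 12–20% oxygenated compounds, led by terpinen-4-ol. She will assign a monoterpene hydrocarbon chemotype of the limonene/sabinene type, and that assignment will be sound.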